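Why can an identical test give different answers on the same kind of material? Cereal breeders estimate hardiness from the fluorescence of frozen and thawed leaves. The estimate is poor just after plants harden and better after weeks of winter, possibly because real frosts must first condition the leaf's membranes.

Cell biologists meet the problem when using azide, which inhibits respiration, to slow particles in yeast. Adding it straight to a growing culture has a larger effect than giving it after a sugar-free wash, probably through greater acidification inside the cells. Leaves and yeast alike bring their history to the measurement.

Try this exercise.

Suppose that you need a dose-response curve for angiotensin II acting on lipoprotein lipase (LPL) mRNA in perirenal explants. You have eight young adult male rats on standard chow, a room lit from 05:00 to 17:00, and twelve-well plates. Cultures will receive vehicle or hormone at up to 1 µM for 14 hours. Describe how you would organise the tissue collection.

The solution begins with the part left unspecified, which is the condition of the living material before dosing. States acquired then can persist through an assay and set the size of its response. Here the donor's hours of light and feeding stand in for the leaf's winter or the yeast's wash, while the hormone supplies the challenge. Insensitive fat would give a flat curve, easily misread as a lack of potency.

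Simply fixing the procedure is inadequate here, because a fixed hour can be consistently wrong. In fed rats, LPL suppression is detectable with fat taken six or twelve hours after lights-on, but not at lights-on or halfway through the night. Responsiveness tracks phospholipase C β4, the probable link. Two or three hours after lights-on is untested.

Begin euthanasia at 11:00, six hours into this room's day. Do not fast the rats. Dissect promptly, spread each animal's fat across all doses, and keep any preincubation constant.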